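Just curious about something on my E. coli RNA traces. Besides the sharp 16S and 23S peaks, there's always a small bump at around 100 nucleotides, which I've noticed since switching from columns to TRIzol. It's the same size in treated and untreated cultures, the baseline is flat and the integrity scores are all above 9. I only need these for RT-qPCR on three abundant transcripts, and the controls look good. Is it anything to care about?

No, that's the normal small RNA fraction, mostly tRNAs (about 75 to 95 nucleotides) and 5S rRNA (120 nucleotides), which often run together as one bump. Standard silica columns lose much of the RNA below about 200 nucleotides, whereas TRIzol with isopropanol precipitation keeps it, which is why it appeared when you switched. Degradation would give you a raised baseline and a shrinking 23S peak, and your traces show neither.

The small RNAs count toward your measured concentration, so the same nanogram input contains slightly less mRNA than a column prep would. Your reference genes take care of that. Just stick to one extraction method within any comparison, and carry on with the RT-qPCR without extra cleanup.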